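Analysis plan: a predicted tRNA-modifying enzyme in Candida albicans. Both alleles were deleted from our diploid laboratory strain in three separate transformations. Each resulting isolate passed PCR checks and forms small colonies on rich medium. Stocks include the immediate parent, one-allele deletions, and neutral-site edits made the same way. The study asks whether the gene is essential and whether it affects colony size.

Independent nulls can all carry chromosome-scale loss of heterozygosity (LOH), unseen by locus PCR, possibly because no other cells survive the deletion. Their agreement therefore answers neither question.

We will sequence every null and comparison stock, then map alternate-read fractions genome-wide at sites heterozygous in the parent. Runs near 0 or 1 will count as LOH. Tracts found in nulls but not controls, especially those retaining one haplotype, will suggest selection.

We will declare dispensability on this medium only for nulls with parental heterozygosity and no suspect changes. Otherwise, essentiality and the cause of small colonies will remain undetermined.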